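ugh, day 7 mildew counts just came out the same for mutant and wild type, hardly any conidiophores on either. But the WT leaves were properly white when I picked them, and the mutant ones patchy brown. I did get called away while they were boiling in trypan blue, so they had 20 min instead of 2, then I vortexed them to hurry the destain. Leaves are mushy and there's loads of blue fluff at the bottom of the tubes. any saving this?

Probably not the counts, sorry. The long boil softened the leaves and vortexing almost certainly knocked the conidiophores off, so these numbers don't mean the genotypes are the same.

Keep the tubes, though. Put a drop of the fluff on a slide using a cut tip, and if it's full of conidiophores and spores, you have your explanation. Counting it won't be reliable, because they'll be broken and clumped. Float the best leaves onto slides in 50% glycerol, as any remaining hyphae and dead cells may still show a qualitative difference.

Your best rescue is any infected leaves still on the plants. Photograph and sample both genotypes today, recording the actual day. You can also shake weighed fresh leaves in water with 0.02% Tween 20 and count spores on a haemocytometer. If nothing is left, reinoculate, because white versus patchy brown is well worth chasing. Include uninoculated mutants to check that they don't brown anyway.

Next time, photograph first, stick to two minutes, and take the tubes off the heat if you're called away. Destain overnight without shaking, changing the solution by pipette so the leaves stay put. Try one spare wild type leaf first to check that the conidiophores survive.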